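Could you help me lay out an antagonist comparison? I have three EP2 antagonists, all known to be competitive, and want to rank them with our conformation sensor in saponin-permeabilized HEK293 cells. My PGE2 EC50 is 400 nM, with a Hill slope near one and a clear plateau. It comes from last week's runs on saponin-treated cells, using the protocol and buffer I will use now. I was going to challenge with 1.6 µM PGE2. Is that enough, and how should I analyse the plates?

Yes, 1.6 µM is a sensible challenge. The time to worry is when an EC50 from intact cells is borrowed for a disrupted preparation. Prostanoid sensors can lose roughly five- to tenfold potency on permeabilization, and 10- to 30-fold in membranes, despite matched buffer. Not every laboratory finds this, so check it side by side if you ever switch preparations. Your 400 nM was measured after the same saponin treatment, which means you can use it as it stands.

1. Prepare the cells exactly as you did last week, keeping the density, saponin exposure and temperature unchanged.
2. Keep the challenge at 1.6 µM. For a Hill slope of one, the fractional response is A/(A + EC50), where A is the agonist concentration. Yours gives 80% of maximum, a large signal that can still be competed away.
3. Dilute each antagonist in half-log steps covering about two log units on either side of its expected IC50, solubility permitting. Keep the solvent equal in all wells.
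4. Include vehicle, challenge alone and saturating PGE2 on each plate. Also test each antagonist alone to reveal optical interference or effects on the baseline.
5. Read the baseline, preincubate with antagonist, add PGE2 and follow the signal until it is steady, since the analysis assumes equilibrium.
6. Subtract the vehicle response, normalize to the challenge alone and fit each IC50.
7. Estimate Kb = IC50/(1 + A/EC50). With your numbers, this means dividing each IC50 by five.
8. Repeat on separate days and rank the compounds, with the lowest Kb indicating the highest affinity. Report the values as measured in permeabilized cells.

Raising the PGE2 further would only make you use more antagonist to see the same inhibition.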